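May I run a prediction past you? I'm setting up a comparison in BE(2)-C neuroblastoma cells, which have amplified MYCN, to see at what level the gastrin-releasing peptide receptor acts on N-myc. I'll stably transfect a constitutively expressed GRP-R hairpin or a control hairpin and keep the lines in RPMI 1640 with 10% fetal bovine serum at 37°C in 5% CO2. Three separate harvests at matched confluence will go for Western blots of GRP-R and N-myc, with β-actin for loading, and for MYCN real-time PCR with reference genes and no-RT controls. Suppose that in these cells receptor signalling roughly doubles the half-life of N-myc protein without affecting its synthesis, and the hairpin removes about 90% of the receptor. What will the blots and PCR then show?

I'll begin with the kinetics. At steady state, the amount of N-myc is its synthesis rate divided by its removal rate constant. Its half-life is roughly half an hour, so dilution by growth hardly contributes, even if the knockdown slows division. With synthesis unchanged, losing a twofold stabilisation should halve the protein. If the remaining tenth of the receptor supplies a proportional share of the effect, I get about 55% of control.

Could that remaining tenth do much more? G-protein-coupled receptors can have spare capacity, which would make the drop smaller. To erase it, however, a tenth of the receptors would have to sustain nearly full signalling on only the ligand the culture supplies. Nothing here suggests that much reserve, so I treat it as a reason the value might land somewhat above half.

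I also wonder about making a permanent line. Weeks of selection could favour cells that compensate, or that happen to differ in MYCN expression. The control hairpin shares the transfection and drug selection, though not the pressure of receptor loss. Still, adaptation would have to shift N-myc nearly twofold to cancel the predicted change, and altered copy number or transcription on that scale should appear in your PCR. Compensation at the protein level is possible, but I have no particular reason to expect it to override the effect you've specified, especially in early-passage pools.

So I expect the GRP-R band to fall to about 10% of control and N-myc to roughly 50 to 60%, with even β-actin loading. MYCN mRNA should be essentially unchanged, with a ΔΔCt near zero, and the no-RT wells should be negative or much later, given that amplified genomic MYCN can leave a trace. That pattern places the receptor's action after the mRNA level. A cycloheximide chase showing the halved half-life would then distinguish stability from translation.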